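Record from pairs of hippocampal neurons, find few connections, and you might hastily call the circuit sparse. Yet imaging without pipettes can find far more. The approaching pipettes possibly leak ATP and GTP, quietening synapses before recording starts.

Or take endothelial cells secreting a clotting protein. Antibody added to mark that protein traps it at the exits. Add an actin-disrupting drug too, and granules fuse with one another far more, an effect wrongly credited to the drug alone.

The antibody alters what it reports, and the pipettes may do so too.

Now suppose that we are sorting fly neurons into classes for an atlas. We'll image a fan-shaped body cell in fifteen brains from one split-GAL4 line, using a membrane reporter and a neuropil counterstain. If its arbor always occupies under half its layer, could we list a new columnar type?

Again, every observation comes through a tool inside living tissue, where it can shift them all alike. The driver is our pipette or antibody, though no common mechanism is implied. Shortening would make a layer-spanning tangential neuron look columnar.

And a split-GAL4 line can apparently shorten arbors, for reasons still untested, so fifteen bright examples cannot establish a type. We can't simply omit the driver and still see the cell. Instead, compare this line's known cell types with their counterparts in other lines, and seek our candidate with an unrelated driver or in an electron microscopy reconstruction from another genotype. Meanwhile, list it as putative.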